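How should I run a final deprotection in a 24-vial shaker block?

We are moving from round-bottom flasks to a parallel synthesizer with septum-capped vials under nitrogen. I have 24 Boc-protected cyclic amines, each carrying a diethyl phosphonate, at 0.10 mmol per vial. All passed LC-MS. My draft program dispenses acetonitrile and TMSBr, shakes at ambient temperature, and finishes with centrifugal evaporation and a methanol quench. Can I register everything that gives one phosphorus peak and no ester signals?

You could end up registering N-ethylated mixtures as pure compounds, because they can pass both tests. Every vial accumulates two equivalents of ethyl bromide alongside a newly exposed amine. Your program contains no base, but dry silyl cleavage need not supply enough acid to protect that amine, and the evaporator comes too late.

Charge each vial with both 3-mercaptopropyl silica and triethylamine. The base probably helps the supported thiol take up the ethyl bromide, whereas on its own it could encourage N-alkylation.

1. Dispense dry silica equal to 0.30–0.40 mmol of thiol. Divide by the loading to get the weight, so 0.40 mmol at 1.0 mmol/g means 0.40 g.
2. Add substrate, 0.30–0.40 mmol of triethylamine and dry acetonitrile under nitrogen. Make sure shaking keeps the solid moving.
3. Cool the block to 0 °C, slowly dispense about 0.80 mmol of TMSBr per vial, and return to ambient temperature.
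4. Sample, quench and run LC-MS until all three protecting groups are off. Budget up to two days, and top up stalled vials with TMSBr, since silica uses some.
5. Filter, rinse with acetonitrile and dry down. Give each residue an hour in aqueous methanol, and recover adsorbed product by washing its silica with that solvent too.
6. Desalt by reversed phase or ion exchange, making hydrochlorides where solubility demands it.
7. Search each chromatogram for target plus 28. Assign it by proton NMR after desalting, since triethylammonium interferes. N-ethyl methylene appears near 3.2 ppm and monoester methylene near 3.9 ppm. Repeat alkylated members with extra thiol and a shorter hold.

The precedent extends only to piperidines and does not prove that both additives are essential. Test these starting conditions on a few members, beside additive-free vials. Any substrate that shows no alkylation without additives can use your simpler recipe.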